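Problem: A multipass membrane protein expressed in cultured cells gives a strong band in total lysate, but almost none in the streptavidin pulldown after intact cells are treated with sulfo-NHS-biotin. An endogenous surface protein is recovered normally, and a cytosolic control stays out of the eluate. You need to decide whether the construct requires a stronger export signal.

Pulldown bands arise from surface abundance multiplied by labeling efficiency. A delivered protein with inaccessible extracellular lysines can therefore look absent while both controls pass. Before recloning, model your exact construct, discounting buried, membrane-adjacent and salt-bridged lysines. Trust biotinylation only if exposed lysines remain and a known surface version labels well above an ER-retained one. Otherwise, image both controls and your construct confocally with EGFP-CAAX. Score the fraction of above-threshold marker intensity in pixels where your protein also exceeds threshold. Overlap cannot prove insertion, so confirm by blotting isolated plasma membranes against the retained control.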